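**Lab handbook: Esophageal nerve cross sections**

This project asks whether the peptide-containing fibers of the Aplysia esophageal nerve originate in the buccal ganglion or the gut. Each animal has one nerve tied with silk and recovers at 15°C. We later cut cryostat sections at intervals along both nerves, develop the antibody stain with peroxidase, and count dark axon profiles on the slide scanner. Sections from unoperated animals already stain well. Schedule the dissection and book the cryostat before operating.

1. **Fix 72 hours after tying.** Transport speed suggests that overnight is enough, but expect unchanged staining at one day and unreliable changes at two.
2. **Look for fewer stained profiles than in the untied nerve.** Disconnected axons fade, probably through degeneration, and a pileup may never appear.
3. **Assign most cell bodies to the end opposite the loss.** Axons still attached to them keep their stain, so ganglion-side loss indicates a peripheral source.
4. **If counts match, try a longer interval.** The timing has limited support, and unchanged counts settle nothing.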